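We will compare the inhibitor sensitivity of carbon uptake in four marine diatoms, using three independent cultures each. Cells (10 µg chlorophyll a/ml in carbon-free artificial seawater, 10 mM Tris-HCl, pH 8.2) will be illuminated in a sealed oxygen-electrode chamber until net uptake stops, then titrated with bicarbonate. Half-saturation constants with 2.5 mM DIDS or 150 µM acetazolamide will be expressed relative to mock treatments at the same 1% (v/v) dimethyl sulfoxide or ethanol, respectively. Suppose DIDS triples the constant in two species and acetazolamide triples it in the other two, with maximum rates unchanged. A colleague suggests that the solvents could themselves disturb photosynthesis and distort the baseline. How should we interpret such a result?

Each inhibitor will be compared with a mock containing the same solvent at the same concentration, so any solvent effect on the baseline is shared by both sides of the ratio. To create a threefold shift, the solvent would have to act very differently when the inhibitor is present. That is unlikely at 1%, which usually has only a modest effect on photosynthesis during a short assay.

Unchanged maximum rates show that photosynthetic capacity is intact once carbon is plentiful. A tripled half-saturation constant then means that cells need three times as much inorganic carbon to reach half that rate, which points to impaired carbon acquisition. We will calculate the ratio for each culture and report the mean and spread for each species.

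We will therefore read the result as a real difference in inhibitor sensitivity among the species. The DIDS-sensitive pair appears to rely more on direct bicarbonate uptake through anion-exchange-type transporters, while the acetazolamide-sensitive pair relies more on external carbonic anhydrase to supply CO2 at the cell surface.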